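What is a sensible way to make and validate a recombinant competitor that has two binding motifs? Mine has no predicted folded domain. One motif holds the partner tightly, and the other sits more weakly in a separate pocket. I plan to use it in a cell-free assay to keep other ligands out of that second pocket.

Most people would purify in urea and confirm binding by pulldown, but that can pass a poor competitor. Denaturing preparations of His-TAT-NOS1AP[400–506] bind nNOS only about threefold more weakly in a no-wash pulldown, yet compete for its PDZ pocket about thirtyfold more weakly than native material. Your protein may differ, so treat this as a risk to check. Purify natively, titrate the fragment against a fluorescent probe for the second pocket, and fit its competition constant. Accept a denatured batch only if it matches native material of the same construct in that assay.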